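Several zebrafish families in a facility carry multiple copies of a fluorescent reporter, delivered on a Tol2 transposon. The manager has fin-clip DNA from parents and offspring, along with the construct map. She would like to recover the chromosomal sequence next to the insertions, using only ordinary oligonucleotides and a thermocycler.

Each wanted fragment has one known end, which can be primed efficiently. Unrelated DNA has none, and that difference can supply the specificity.

Give an outward Tol2 primer and a walking primer the same 5' tail. The walker continues with ten degenerate bases and a six-base palindrome. During 20 cycles at 72°C, essentially only the Tol2 primer works, so 25 ends yield about 500 strands.

Now anneal at 55–65°C for just one to three cycles. Each walker variant is scarce, making the priming probability p small. Junctions number about 500p. Unrelated fragments need the walker twice, so 100,000 site pairs contribute 100,000p². Counting sites predicts a 200-fold excess of background, yet junctions win when p is well below 0.5%. Further permissive cycles erode this advantage, so never exceed five.

Dilute 25-fold and run 23–29 cycles with the tail primer, which roughly preserves the ratio. Distinct bands should be insertion flanks, ready for cloning. The evidence comes from maize and p is unmeasured, so confirm that bands require both first-round primers.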